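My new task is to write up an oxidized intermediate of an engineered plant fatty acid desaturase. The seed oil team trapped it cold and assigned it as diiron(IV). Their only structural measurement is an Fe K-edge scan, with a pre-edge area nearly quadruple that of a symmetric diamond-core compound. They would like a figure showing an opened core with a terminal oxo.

I cannot draw that yet. Uneven bridges also mix iron 4p character into 3d orbitals, so a closed diamond could give about this much intensity. Support for that is computational and sparse, so I will model both possibilities in this protein. The choice requires EXAFS and Mössbauer, however well a computed area matches. An Fe–Fe separation of about 3.2 Å or longer with one narrow doublet would support opening. A separation near 2.8–3.0 Å with very different isomer shifts would favor a skewed diamond. Until then, my caption will claim only strong distortion at one or both irons.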